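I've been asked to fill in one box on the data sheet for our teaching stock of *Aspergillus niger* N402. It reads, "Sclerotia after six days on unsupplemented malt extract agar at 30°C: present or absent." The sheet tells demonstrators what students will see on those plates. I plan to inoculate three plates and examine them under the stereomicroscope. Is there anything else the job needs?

Plain plates would be a poor choice if I were asking whether this strain can make sclerotia, or whether a mutant had lost that ability. For those questions I would use malt extract agar with 1% Triton X-100, which induces them in N402.

This box specifies the medium, temperature and day, and demonstrators want to know what appears under exactly those conditions. An absence would be a valid answer, and adding detergent would change the question. I'll grow the three plain plates, examine them on day 6, and enter what I see.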